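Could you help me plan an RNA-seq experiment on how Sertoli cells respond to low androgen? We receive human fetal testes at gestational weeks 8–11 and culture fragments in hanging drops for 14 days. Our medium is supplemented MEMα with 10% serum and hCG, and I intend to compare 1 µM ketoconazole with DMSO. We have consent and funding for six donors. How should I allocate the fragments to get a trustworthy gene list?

Take hCG out of the base medium first, and add no LH. Stimulating Leydig cells may offset ketoconazole's partial enzyme block, so you could sequence tissue that never became androgen deficient. Your controls should make ample testosterone unaided.

Split each donor's fragments among vehicle, 1 µM ketoconazole and a separate 1 IU/mL hCG arm that checks responsiveness, matching DMSO at 0.1%. If tissue allows, add a 1 µM flutamide arm to help distinguish androgen-dependent changes from other drug effects.

Replace all medium every 48 hours and pool it per fragment over the 14 days. Before making libraries, measure testosterone and androstenedione by LC-MS/MS. Calculate percentage suppression as 100 × (1 − treated/mean vehicle value for that donor), and run a paired test. Expect testosterone to fall by about two thirds in your younger samples.

Laboratories differ on whether hCG interferes, so check by running vehicle and drug with and without it on early donations. Sequence once suppression is confirmed, and include donor in the expression model.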